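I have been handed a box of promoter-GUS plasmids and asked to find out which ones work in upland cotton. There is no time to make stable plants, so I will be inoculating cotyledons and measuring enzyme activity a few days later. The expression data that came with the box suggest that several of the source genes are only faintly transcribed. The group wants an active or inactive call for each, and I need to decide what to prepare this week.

I should put every plasmid into LBA4404. Faint promoters make signal my constraint, and in cotton cotyledons this strain should yield around tenfold more GUS than GV3101 and fourfold more than EHA105. Defaulting to the tobacco strain could have me calling working promoters dead. Those factors are thinly supported, so I'll check them on one plasmid.

I must also remember that LBA4404 stirs up wound-responsive genes, as does Silwet L-77. If the question turns to stress regulation, I'll run the set in EHA105 with 0.01% Tween 20 and accept lower readings.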